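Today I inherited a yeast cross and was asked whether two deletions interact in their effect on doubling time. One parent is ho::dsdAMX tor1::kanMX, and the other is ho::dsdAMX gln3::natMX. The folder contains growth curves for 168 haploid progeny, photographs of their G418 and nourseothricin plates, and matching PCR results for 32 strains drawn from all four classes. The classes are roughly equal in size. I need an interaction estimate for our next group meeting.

A quick analysis could understate an interaction, or invent one, if either deletion had been assigned from growth on D-serine. Those calls can go wrong much more often than antibiotic calls without disturbing controls or ratios, and I would then want PCR at that locus for every strain.

Here, though, dsdAMX sits at HO in both parents. Every segregant inherits it, and it plays no part in sorting strains into classes. The two loci that vary were scored on G418 and nourseothricin, and the ordinary spot check agrees with the plates. That sample cannot prove perfection, but it gives me no reason to type the rest.

I'll use the genotypes as recorded. I will extract a doubling time from each curve, take its logarithm, and fit terms for TOR1, GLN3 and their product, along with assay plate. The product term tells me how far the double mutant departs from the multiplicative expectation. After looking over the residuals, I'll bring that estimate and its confidence interval to the meeting.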